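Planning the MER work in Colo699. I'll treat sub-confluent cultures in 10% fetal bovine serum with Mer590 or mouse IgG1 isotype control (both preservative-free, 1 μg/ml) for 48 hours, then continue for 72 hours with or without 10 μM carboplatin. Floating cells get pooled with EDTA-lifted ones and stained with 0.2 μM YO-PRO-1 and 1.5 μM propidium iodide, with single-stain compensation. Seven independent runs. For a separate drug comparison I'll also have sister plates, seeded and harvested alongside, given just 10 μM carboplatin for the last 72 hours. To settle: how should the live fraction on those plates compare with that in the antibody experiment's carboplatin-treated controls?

The controls I'm comparing against are the cells given mouse IgG1 and then carboplatin. They share their seeding date, harvest date and 72 hours of drug exposure with the sister plates, so the only intended difference is five days with an irrelevant antibody.

Could that antibody do anything? Azide would be a concern over such a long incubation, but the preparation is preservative-free. Fc receptor signalling would need suitable receptors and usually clustered antibody, and I wouldn't expect much from soluble mouse IgG1 on a lung carcinoma line. At 1 μg/ml, or about 7 nM, it is also far too dilute to sequester a meaningful share of 10 μM carboplatin, especially beside the milligrams per millilitre of serum protein already present.

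I also wonder about culture state, because density and nutrient depletion can shift platinum sensitivity. That would matter if the sister plates were younger or less crowded when dosed, but seeding them together gives both sets the same 48 hours of growth beforehand. I would simply give them the same medium changes. Pooling floating and attached cells then captures the dying population equally in both.

I therefore expect essentially the same live fraction, meaning cells negative for both YO-PRO-1 and propidium iodide, on the carboplatin-only plates and in the isotype-plus-carboplatin controls, within ordinary run-to-run variation. Any sensitisation by Mer590 should appear as a drop below that shared level.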